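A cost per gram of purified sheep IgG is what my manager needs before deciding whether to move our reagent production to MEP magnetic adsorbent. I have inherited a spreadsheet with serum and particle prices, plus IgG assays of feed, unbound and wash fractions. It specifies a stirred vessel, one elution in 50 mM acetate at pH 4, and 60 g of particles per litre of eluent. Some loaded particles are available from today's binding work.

Every cost gets divided by grams eluted, and that number is missing. These conditions could leave most of the product bound. Acetate strength and slurry concentration are the inputs to vary, since pushing below pH 4 may buy nothing. At 20 mg/mL, moving from 50 mM to 0.5 M can lift release from below a fifth to around three quarters.

Reports from different labs conflict, so I will measure before pricing. I will elute aliquots for ten minutes in 0.05–1 M acetate, pH 4, at 20, 40 and 60 mg/mL. The released fraction f is eluted IgG over (feed − unbound − wash IgG), all by specific assay.

For each buffer I will fit the approximation f = 1/(1 + Kc), with c the particle concentration in mg/mL. A provisional K for 0.5 M is 0.017 mL/mg, implying that half stays behind at the spreadsheet's concentration.

Cost per gram is batch cost divided by (grams bound × f). Stronger acetate lowers purity, so I will check albumin on gels and include any extra cleanup.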